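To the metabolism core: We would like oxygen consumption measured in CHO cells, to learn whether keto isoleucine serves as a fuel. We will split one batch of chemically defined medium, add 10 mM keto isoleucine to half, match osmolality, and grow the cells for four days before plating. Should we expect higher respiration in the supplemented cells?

Thanks for the request. Your design leaves a concentrated additive standing in a complex solution, where fragile components may decay without any visible sign. Vaccine formulators meet this when a protein that lasts in saline loses its antibody binding within days in a warm adjuvant, for unknown reasons.

Here the vulnerable component is riboflavin, which supplies respiratory cofactors. A shortage might lower oxygen consumption and hide a real contribution from the fuel, so we can't promise an increase.

At 10 mM, keto isoleucine can remove over half the riboflavin from fresh medium, though the evidence is thin. Please send both finished media for LC-MS with a labelled riboflavin standard, plus cell-free portions incubated for four days. If they differ, add a supplemented culture with riboflavin restored and confirmed by assay, and we will measure all three.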